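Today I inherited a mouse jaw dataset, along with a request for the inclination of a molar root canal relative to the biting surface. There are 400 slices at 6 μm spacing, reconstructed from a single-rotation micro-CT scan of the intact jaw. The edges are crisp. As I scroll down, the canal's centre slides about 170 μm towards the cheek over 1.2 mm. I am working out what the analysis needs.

A steady slide through a stack reminds me of serial block-face imaging. There, the specimen is cut between images, and small lateral errors can build into a shear that looks just like anatomy. Had these images been made that way, I would want spherical beads spanning several sections, so that I could recover the plane offsets from their centres.

These slices, though, were computed together from one scan of an uncut jaw. No blade passed between them and nobody stitched them individually. They already share a coordinate system, so I can read the slide as the canal's course through the volume.

I will segment the canal, take its centroid in each slice, convert to microns, and fit a line with unit direction v. Next I will fit a plane to the biting surface and take its unit normal n, which accounts for how the jaw sat in the holder. The canal's departure from perpendicular is arccos(|v·n|). I will inspect the residuals for curvature and report the angle along with the length of canal fitted.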